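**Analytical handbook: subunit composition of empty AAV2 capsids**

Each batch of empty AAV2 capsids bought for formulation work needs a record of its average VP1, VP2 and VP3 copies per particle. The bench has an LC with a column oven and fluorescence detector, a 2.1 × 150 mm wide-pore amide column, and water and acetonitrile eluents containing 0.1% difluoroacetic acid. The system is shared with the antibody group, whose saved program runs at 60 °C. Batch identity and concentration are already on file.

1. **Reset the oven to 25 °C and equilibrate.** Cooling improves VP1/VP2 separation in amide-HILIC. At 60 °C, overlap can cut their apparent ratio roughly in half and invert their order of abundance, even when three peaks integrate reproducibly.
2. **Load at 85% acetonitrile, then run 64.5% to 58.5% over 21 minutes at 0.1 mL/min.** Close neighbors need a shallow slope. Leave extra time, because cooling delays elution.
3. **Integrate VP3, VP1 and VP2 in that order.** Keep any small peak preceding VP1 separate, as it is probably modified VP3.
4. **Qualify each new column at 25, 45 and 60 °C.** Compare resolution, recovery and carryover, since the cool setting has had little testing across columns.
5. **Calculate copies as 60 × (Aᵢ/Wᵢ) / Σ(Aⱼ/Wⱼ).** Dividing area A by tryptophan count W approximately equalizes response, but does nothing about overlap.
6. **Compare with intact MS.** It distinguishes coeluting proteins, although neither detector gives absolute composition. Without that check, record unresolved VP1 and VP2 as a sum.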